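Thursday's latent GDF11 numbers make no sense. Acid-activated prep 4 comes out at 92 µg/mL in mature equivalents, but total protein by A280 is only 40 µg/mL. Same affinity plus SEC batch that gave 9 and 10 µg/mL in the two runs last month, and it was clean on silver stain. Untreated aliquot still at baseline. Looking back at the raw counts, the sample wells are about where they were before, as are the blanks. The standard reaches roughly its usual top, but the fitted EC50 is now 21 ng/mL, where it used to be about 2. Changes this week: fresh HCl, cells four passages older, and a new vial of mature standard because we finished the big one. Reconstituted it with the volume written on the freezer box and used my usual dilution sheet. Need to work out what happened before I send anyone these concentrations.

My new standard is almost certainly about tenfold weaker than I assumed. Its EC50 rose 10.5-fold while the sample wells stayed put, and 92 divided by 10.5 is 8.8 µg/mL, matching last month. The HCl never touches the standard, and less sensitive cells would have shifted the sample too.

1. Most likely I used the big vial's reconstitution volume for a smaller vial, such as 10 µg instead of 100 µg. I'll check the mass on the label, recalculate the stock concentration and refit Thursday's data.
2. If the mass and volume agree, I may have slipped a dilution. A fresh series from the same stock should restore the EC50 to about 2 ng/mL.
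3. If it stays weak, the protein may have dissolved poorly, stuck to the tube or come from a weak lot. I'll reconstitute another vial according to its datasheet, checking whether it needs dilute acid and carrier, and contact the supplier if that also fails.

I'll hold the numbers until I've rerun the corrected standard alongside freshly activated prep 4, expecting 9 to 10 µg/mL. Everything else read against Thursday's curve needs recalculating too. Then I'll replace the volume on the freezer box with a target concentration and reserve prep 4 aliquots as a control for every plate.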